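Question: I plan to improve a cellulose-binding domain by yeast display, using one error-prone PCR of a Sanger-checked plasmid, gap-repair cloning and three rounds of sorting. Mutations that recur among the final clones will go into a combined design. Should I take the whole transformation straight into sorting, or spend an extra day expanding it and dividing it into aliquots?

Best answer: Your final clones will have a common source, and results with a common source can repeat one error many times. Two calcineurin inhibitors, for instance, can both make a tolerant fungus seem less dependent on that enzyme than gene deletion shows, possibly because neither inhibits it fully in that strain.

Your clones could likewise agree just because most of the library already carried a mutation. In error-prone PCR libraries, a template variant too scarce for Sanger sequencing can become dominant before selection, probably at a bottleneck. Even on otherwise different sequences, a universal mutation may be neutral. With gap repair in yeast, that is a suspicion to check.

So make the aliquots, and keep one unsorted. Plate it selecting only for the plasmid, and sequence about four random clones alongside the winners, since the template cannot tell you starting frequencies. Regard changes in both sets as probable background, and test each candidate alone in a clonally purified parent before combining any.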